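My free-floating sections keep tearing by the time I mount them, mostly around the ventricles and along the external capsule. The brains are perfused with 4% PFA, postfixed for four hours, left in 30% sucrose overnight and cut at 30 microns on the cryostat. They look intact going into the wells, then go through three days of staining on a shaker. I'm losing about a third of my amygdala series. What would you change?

I'd fix longer first. Four hours can leave tissue too soft for three days of shaking, so postfix overnight at 4°C, checking that any fixation-sensitive antibodies still work.

- Leave brains in sucrose until they sink, often 48 hours, since incomplete cryoprotection weakens tissue.
- Cut at 40 microns.
- Slow the shaker until sections barely drift, keep Triton at 0.1 to 0.3%, and use mesh inserts to minimize transfers.
- Mount from a dish of PBS, floating sections onto a submerged slide with a soft brush.

Inspect a few sections before mounting. If they're still intact, your mounting technique is the main problem. For sections already cut, try another 15 to 20 minutes in 4% PFA before staining. If tearing persists, stain the amygdala series on charged slides.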